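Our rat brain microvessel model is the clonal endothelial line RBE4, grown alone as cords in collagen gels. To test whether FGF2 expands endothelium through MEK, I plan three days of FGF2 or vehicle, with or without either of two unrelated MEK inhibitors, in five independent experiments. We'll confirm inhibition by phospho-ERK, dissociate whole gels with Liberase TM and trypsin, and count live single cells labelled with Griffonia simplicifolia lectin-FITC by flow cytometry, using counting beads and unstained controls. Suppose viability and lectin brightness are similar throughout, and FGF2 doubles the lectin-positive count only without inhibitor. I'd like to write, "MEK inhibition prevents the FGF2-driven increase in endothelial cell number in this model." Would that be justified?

If FGF2 increases endothelial number through MEK, the count should rise with FGF2 and stay level with its matched control under either inhibitor. That is the supposed result, so the issue is whether something else could readily produce it.

Griffonia lectin also binds cells such as microglia and macrophages, which would matter in brain tissue or a mixed culture. Here the gels contain only a clonal endothelial line, so there is no second lineage to expand. FGF2 might instead push existing cells across the lectin gate, but similar brightness, with unstained controls to set the threshold, argues against that.

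Recovery could also imitate growth. Digesting whole gels removes any bias from sampling or invasion depth, and beads correct for the volume acquired. Cords might dissociate unequally, but to explain a doubling, at least half the cells in the other conditions would have to be lost or remain clumped after both collagen digestion and trypsin. That is a large selective failure, and similar viability and surface labelling give no sign of unequal digestion damage.

The inhibitors might simply be toxic or act elsewhere. Similar viability weighs against toxicity, and the inhibitor-only arms show their effect on baseline numbers. Agreement between two unrelated compounds, with phospho-ERK suppression confirmed, makes a shared off-target explanation unlikely.

The counts cannot separate increased division from improved survival over three days, or show that MEK is sufficient. The proposed sentence claims neither, and it confines itself to cell number in this model.

With that pattern holding across the five experiments, the sentence would be justified as written.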